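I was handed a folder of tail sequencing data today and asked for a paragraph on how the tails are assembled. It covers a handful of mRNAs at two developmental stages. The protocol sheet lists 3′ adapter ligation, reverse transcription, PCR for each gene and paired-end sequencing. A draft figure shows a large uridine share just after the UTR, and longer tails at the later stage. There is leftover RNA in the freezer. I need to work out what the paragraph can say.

I am tempted to write that U goes on first and A follows. But everything in this folder came through one procedure, and that procedure can put U level with A at the junction when other approaches barely see it. I should check the UTR boundaries against the genome, yet even flawless processing can't tell me which molecules the preparation favored.

So the freezer matters more than the folder. I'll request ribodepleted RNA-seq from both stages and aim for a few dozen junction reads per transcript in each. For either library type, my number is the U count at a position over the tails long enough to have that position. I then have three separate questions. Do both methods see U, do they see similar amounts, and do they put it in the same place?

If so, I'll inspect single reads for U preceding A before suggesting an order. Junction U does occur naturally, and the evidence on this bias is too slim for me to dismiss or rescale the signal. Until then, my paragraph will say that amplicons showed it and that it may be technical, with no mechanism.

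The length trend may survive regardless. Sequencing tends to read tails short, so I'll check the direction on a gel.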